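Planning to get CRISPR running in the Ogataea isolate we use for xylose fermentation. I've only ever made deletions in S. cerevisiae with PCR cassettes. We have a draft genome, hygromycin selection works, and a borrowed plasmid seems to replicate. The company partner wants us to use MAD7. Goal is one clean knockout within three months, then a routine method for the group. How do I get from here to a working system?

I'd put MAD7 and its guide on your replicating hygromycin plasmid and get it working on ADE2 first, because red colonies give you a free readout. The big change from S. cerevisiae is that Ogataea favors end joining, so short homology arms rarely work.

In month one, confirm that the plasmid is lost without selection, check ploidy, and resequence your target sites. Order codon-optimized MAD7 with a swappable C-terminal NLS, driven by the native GAP or TEF1 promoter. Express the crRNA from a second strong promoter between ribozymes, with the MAD7 repeat followed by a 21 nt spacer, choosing sites with TTTV PAMs. Have the partner confirm the license terms now.

In month two, electroporate three ADE2 guides and a no-guide control. Recover for two to three hours, select, and compare direct plating with two extra days of selective outgrowth. Try 30 and 37 °C if your isolate tolerates both, and score on low adenine. If all three guides edit poorly, try another NLS and codon version. In K. phaffii, human-codon MAD7 usually works much better with that yeast's Set7 NLS than with SV40, though this may not carry over to Ogataea.

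In month three, cotransform your real guide with about 1 µg of a markerless donor carrying 500 to 1,000 bp arms. Check both junctions and loss of the gene by PCR, cure the plasmid, and sequence.

If you get indels but no clean deletions, a KU80 knockout helps, though recheck fermentation afterwards. If nothing cuts, compare a published Ogataea Cas9 system. To protect the deadline, run a split-marker deletion with 1 kb arms in parallel.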